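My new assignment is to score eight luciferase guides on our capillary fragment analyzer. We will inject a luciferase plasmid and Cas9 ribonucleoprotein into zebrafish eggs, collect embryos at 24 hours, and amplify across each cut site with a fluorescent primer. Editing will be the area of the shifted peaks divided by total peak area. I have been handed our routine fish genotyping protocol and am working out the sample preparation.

What will contribute to the unshifted peak? It will include every intact plasmid in my extract, even those that never entered a nucleus. Cytoplasmic copies probably escape editing, so routine whole-embryo lysis would multiply the true nuclear indel fraction by the share of plasmid that is nuclear. Good guides could vanish into the baseline, however well the capillary resolves sizes.

I will therefore purify nuclei. After homogenizing 20 washed, dechorionated embryos in cold buffer, I will spin for 8 minutes at 10,000 × g. The resuspended pellet then goes through a 1 M sucrose cushion twice, for 8 minutes at 5,000 × g and 4°C, before proteinase K digestion.

The injections change too. Each egg gets 10 pg of plasmid in the cell, followed by roughly 3 fmol of ribonucleoprotein in the yolk, double the genomic dose.

Nobody has pinned down how large the dilution is, so I will run the first supernatant alongside the nuclei. A cloned endogenous target with a reliable guide will be my positive control.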